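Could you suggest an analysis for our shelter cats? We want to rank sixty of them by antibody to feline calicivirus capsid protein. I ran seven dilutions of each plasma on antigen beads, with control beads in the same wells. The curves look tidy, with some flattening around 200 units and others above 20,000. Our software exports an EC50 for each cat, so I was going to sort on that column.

Keep that hundredfold height difference in your score. EC50 measures each cat against its own maximum, so a faint responder could outrank a strong one. Flat readings can still reflect antibody level when they flatten at different heights.

Subtract the control beads, plot the unscaled signal against log dilution, and sum the trapezoid areas across the same seven dilutions for every cat. Sort on that total. The approach may not carry over to every feline assay, so check both rankings against a quantitative ELISA on a subset, using Spearman correlation.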